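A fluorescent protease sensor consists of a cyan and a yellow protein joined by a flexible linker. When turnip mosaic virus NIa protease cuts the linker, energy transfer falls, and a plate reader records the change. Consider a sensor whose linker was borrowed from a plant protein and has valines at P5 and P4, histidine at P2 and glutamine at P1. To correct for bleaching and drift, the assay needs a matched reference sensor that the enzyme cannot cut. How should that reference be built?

Replacing only the P1 glutamine with alanine may give a reference that is still cut, so that the correction subtracts real activity. The protease strongly prefers valine at P4, the fourth residue before the cut, and a small residue at P1′, just after it. It occasionally tolerates an unusual P1. The introduced alanine can therefore probably serve as P1′ for a new cut one residue upstream, anchored by the valine at P5.

Begin by writing out the proposed mutant from P8 to P3′. Move the cut one and two residues in each direction, renumbering each time. Flag every register that puts valine at P4 and alanine, serine, glycine or threonine at P1′, whether or not P1 is glutamine. Asparagine at the new P6 or a basic residue at the new P2 strengthens the suspicion.

When nothing is flagged, the single substitution is a reasonable choice. In this sensor, however, the upstream register has valine at P4, histidine at P1 and alanine at P1′. Change both the original P2 and P1 to alanine, which removes the histidine after which the enzyme would cut. Then repeat the scan to check that the second alanine has opened no further register.

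Before using the reference, incubate the original, single-mutant and double-mutant sensors with active and inactive protease. Run them on a gel beside separately expressed halves, and detect both ends. Accept a reference only if fragments are absent, since a strong intact band can survive partial digestion.

The evidence for this remedy is limited to one protein and the turnip mosaic enzyme, so the gel check matters. The shifted cut is itself an inference. Its products would look the same size as the usual ones, and locating it requires terminal sequencing or mass spectrometry.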